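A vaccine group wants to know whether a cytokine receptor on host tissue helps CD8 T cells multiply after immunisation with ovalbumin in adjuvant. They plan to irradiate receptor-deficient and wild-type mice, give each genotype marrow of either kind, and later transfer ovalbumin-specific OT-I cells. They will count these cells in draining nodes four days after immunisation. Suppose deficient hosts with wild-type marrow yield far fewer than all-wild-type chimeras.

**1. How does a node come to hold the cells that are counted?**

Lymphocytes arrive from the blood and are held in the responding node, which swells, and those that recognise antigen divide. The count therefore reflects both recruitment and division.

This matters in chimeras. Irradiated mice lacking inducible nitric oxide synthase (iNOS) and given wild-type marrow fail to trap lymphocytes in nodes draining a subcutaneous viral infection. On day 4 they have far fewer specific CD8 T cells there than control chimeras, whereas intact knockouts have about twice the wild-type number. It isn't established whether this extends to other genes or to adjuvants, so the group should check its own animals.

**2. What should the group measure?**

Every chimera type needs unimmunised members, and it is sensible to run unirradiated mice of both genotypes alongside. Hosts being compared should be irradiated together and given the same marrow. On day 4, pool a fixed set of nodes from each mouse and count both total and OT-I cells. Then calculate for each type:

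Swelling = total node cells in immunised mice ÷ total node cells in unimmunised mice.

Compare this ratio between deficient and wild-type hosts given wild-type marrow before interpreting OT-I numbers. Next, ask whether each chimera's OT-I count differs from its control in the same direction as the intact knockout's does. Do this even where nodes swell. In the iNOS system, wild-type hosts with deficient marrow trap lymphocytes and still have low specific counts, unlike intact knockouts.

**3. When does the low count mean less expansion?**

That reading is reasonable if swelling is comparable and the chimeras agree with the intact knockouts. If deficient hosts show clearly less swelling, the group should report the host contribution, including stroma, as unresolved. Should they then need the responsible cell type, their first attempt should be cell-specific deletion of the receptor without irradiation.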